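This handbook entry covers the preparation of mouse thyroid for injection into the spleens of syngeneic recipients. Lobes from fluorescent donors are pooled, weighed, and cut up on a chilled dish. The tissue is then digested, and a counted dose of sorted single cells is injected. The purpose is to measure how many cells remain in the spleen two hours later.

Mince finely, as usual. Pieces near 0.7 mm are preferable when splenic grafts depend on intact follicles surviving, but this preparation deliberately dismantles the follicles.

1. Cut small, even pieces with a sharp blade, because enzymes reach them more uniformly.
2. Digest only until the cells separate, because prolonged exposure lowers viability.
3. Strain and sort the suspension, because clumps distort the dose.
4. Check viability before injecting, because yields vary between labs.

If you later graft whole fragments, test sizes locally, since experience with them is mixed.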